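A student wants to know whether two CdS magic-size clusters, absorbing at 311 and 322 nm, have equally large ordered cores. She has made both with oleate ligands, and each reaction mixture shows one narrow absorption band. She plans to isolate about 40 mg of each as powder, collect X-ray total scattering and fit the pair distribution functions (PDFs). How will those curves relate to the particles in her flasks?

A PDF counts atom pairs in everything inside the capillary. Neglecting ligands and interparticle correlations, it is approximately

G(r) = (1 − f)[x G₃₁₁(r) + (1 − x) G₃₂₂(r)] + f G_dot(r),

where f is the share of CdS in ordinary quantum dots and x is the share of clusters in the 311 nm form.

The sharp cluster terms die out by 10–20 Å, leaving any dot term to dominate and inflate the apparent core. Purifying oleate clusters can raise f by an unknown amount, however clean the flask was. Temperature changes x, even in powder. Obtaining one isomer's curve therefore requires keeping f near zero and x near zero or one.

1. To keep f low, make the cadmium precursor with phenylacetic acid, whose clusters withstand purification better.
2. Stop heating before dots nucleate. Adapt the oleate conditions: 4:1 cadmium to sulfur, 30 mmol/kg sulfur in octadecene, and 180 °C for 20 minutes under nitrogen.
3. Set x by incubating until absorption plateaus. The oleate guide is about 20 hours at 4 °C for 311 nm, or 60 °C for 322 nm.
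4. Test washes on an aliquot. Three volumes of isopropanol per volume of toluene precipitates oleate clusters, but alcohol can raise x, so also try an aprotic antisolvent. Remove free ligand in as few washes as possible. Spectra before washing, after each wash and after drying should show a stationary peak about 10 nm wide, without added longer-wavelength absorption.
5. Preserve x through rapid vacuum drying, temperature control and prompt measurement. It can rise at 15 °C and fall at 50 °C, so time the drift.
6. Repeat absorption after scattering. Sharp correlations past 20 Å suggest dots, while the feature near 8 Å should be single for 311 nm and split for 322 nm.

Support for phenylacetate is qualitative and differs among labs, so let these checks decide. Matching absorption suggests, without proving, that both ligands give the same core.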